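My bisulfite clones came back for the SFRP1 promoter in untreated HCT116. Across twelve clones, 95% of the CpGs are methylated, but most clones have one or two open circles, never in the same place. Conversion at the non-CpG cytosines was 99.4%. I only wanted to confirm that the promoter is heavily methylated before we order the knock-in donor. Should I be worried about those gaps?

No, those gaps are normal. At 95% methylation across twelve clones, the promoter is heavily methylated, as expected for SFRP1 in HCT116, and you can go ahead and order the donor.

Maintenance methylation isn't perfect, so even firmly silenced promoters carry the odd unmethylated CpG. Bisulfite also converts a small fraction of methylated cytosines, which then read as open circles. Both give the scattered pattern you see. An unmethylated allele or subpopulation would give largely open clones, while a protected site or a SNP would give a gap at the same position repeatedly. Your 99.4% conversion means that unconverted cytosines contribute almost nothing to the result, so there is no need to sequence more clones.

Before ordering, it is worth sequencing the guide site and homology arm regions from unconverted DNA from your own stock, if you haven't already. HCT116 is mismatch repair deficient, and a variant under the guide could cost you an allele. Make sure the insertion or a PAM change also stops the guide from recutting the edited locus.

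If the knock-in is meant to report on silencing, freeze some parental cells and DNA now for comparison. The donor arrives without CpG methylation, and repair or an active selection cassette can disturb methylation nearby, so make any cassette removable. Once you have clones, repeat the bisulfite analysis, ideally with one primer in the insert so that you read only the targeted allele. Keep those that are still methylated and switch on after about three days of 0.5 to 1 µM decitabine, replaced daily.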